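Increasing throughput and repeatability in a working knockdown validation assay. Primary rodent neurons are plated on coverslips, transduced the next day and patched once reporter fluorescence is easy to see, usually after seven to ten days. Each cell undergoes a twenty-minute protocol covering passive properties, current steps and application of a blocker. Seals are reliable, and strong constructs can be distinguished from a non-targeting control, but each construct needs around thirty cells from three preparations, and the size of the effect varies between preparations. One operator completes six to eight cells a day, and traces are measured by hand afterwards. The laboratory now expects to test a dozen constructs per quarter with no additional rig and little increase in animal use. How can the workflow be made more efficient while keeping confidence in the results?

I would screen by qPCR first and patch only the best constructs, using a shorter protocol. Twelve constructs at thirty cells each would take 45 to 60 rig days before controls. Small wells from existing preparations can identify the best two per target, with a cutoff of around 70% knockdown.

Use existing recordings to find the measurement that best separates knockdown from control, and build a five to eight minute protocol around it. If that requires the blocker, use fast local perfusion. Otherwise, reserve the blocker for final confirmation. Script the analysis with fixed quality criteria, and check it against traces already measured by hand.

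To reduce variation, fix the plating density, virus dose and recording day, since waiting for fluorescence lets both maturity and knockdown vary. A later day may also give a larger effect and so need fewer cells. Mouse cerebellar granule neurons, for example, settle electrically at about two weeks, and earlier recordings can understate a knockdown. Your neurons and targets may differ, so first compare control and a strong construct at about 10, 14 and 18 days after plating, and choose a window where control properties and the effect have levelled off.

Use single-use aliquots of titred virus. Test several constructs per preparation, blinded and interleaved with a shared non-targeting control and a known strong construct.

Compare within each preparation and treat preparations as the replicates. Five cells from each of four or five preparations may serve better than ten from each of three, which you can check by simulation from your existing data. Sharing preparations keeps animal use about level.

Run one strong and one weak construct through the new workflow before switching. If rig time still limits you, consider a plate-based thallium flux or voltage dye prescreen, where the target suits it.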